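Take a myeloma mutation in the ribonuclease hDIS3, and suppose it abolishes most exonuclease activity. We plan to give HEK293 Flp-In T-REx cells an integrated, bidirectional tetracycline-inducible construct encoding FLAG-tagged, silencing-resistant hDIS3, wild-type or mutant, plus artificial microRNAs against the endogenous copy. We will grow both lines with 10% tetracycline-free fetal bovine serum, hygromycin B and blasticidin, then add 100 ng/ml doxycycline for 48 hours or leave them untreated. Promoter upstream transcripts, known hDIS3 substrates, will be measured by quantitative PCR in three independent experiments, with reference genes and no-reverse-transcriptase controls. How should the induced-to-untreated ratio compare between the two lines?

I picture myself as one of these cells. Before induction, my own hDIS3 destroys promoter upstream transcripts almost as fast as I make them. Hygromycin and blasticidin trouble me little because I resist both, and tetracycline-free serum keeps my construct largely quiet.

Within hours of receiving doxycycline, I am making microRNAs and FLAG-tagged hDIS3. Could my original protein linger long enough to hide the mutation? It would have to keep serving most of my nuclear exosomes. Over 48 hours, though, I divide roughly twice, diluting and degrading the old enzyme while the new one competes for its place. Residual activity should soften the effect without erasing it.

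If my replacement is the mutant, can I compensate? I still have its endonuclease domain and the other nuclear exosome nuclease, EXOSC10. They would need to take over most of the workload, but these transcripts depend heavily on hDIS3 exonuclease activity. Because they normally turn over quickly, their levels rise soon after disposal slows. My growth may be flagging by harvest, but I should still be alive, transcribing and induced. If my replacement is wild-type, I simply carry on clearing them.

I therefore expect a clearly higher induced-to-untreated ratio in the mutant line, roughly severalfold and varying by transcript, while the wild-type ratio stays near one.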